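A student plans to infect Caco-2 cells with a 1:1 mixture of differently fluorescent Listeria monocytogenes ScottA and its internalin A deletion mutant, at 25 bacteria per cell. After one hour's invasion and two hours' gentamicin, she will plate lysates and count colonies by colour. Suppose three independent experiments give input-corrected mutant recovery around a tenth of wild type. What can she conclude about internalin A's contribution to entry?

Let's begin with what a colony represents: a bacterium that survived gentamicin, usually by being inside a cell, or a descendant of one. If internalin A contributed nothing, we would expect the two colours to come back in their input proportions, giving a corrected ratio near one. We have 0.1.

Could sharing a well distort that? Wild-type bacteria might carry mutants in with them. But Listeria enters by a tight, local zipper around each bacterium, with little of the broad ruffling that sweeps in bystanders, so we expect little help at this dose. More importantly, any help raises mutant recovery. So would extracellular bacteria that escaped gentamicin. Either could make us underestimate the defect, but neither would create it.

What could lower mutant recovery without affecting entry? We could imagine slower intracellular growth or a costlier fluorescent label. A tenfold gap needs about 3.3 doublings of difference, though, and the whole assay allows only roughly two or three. Internalin A is not needed for cytosolic growth, and ordinary label costs are far too small. Meanwhile, Caco-2 cells carry human E-cadherin, its receptor, so an entry defect is just what the biology predicts.

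She can therefore conclude that internalin A is a major contributor to ScottA entry into Caco-2 cells, with its deletion reducing invasion about tenfold, or roughly 90%, under these conditions. Complementation would formally tie that to the gene and exclude an effect on neighbouring inlB. The remaining tenth may reflect other entry routes, such as internalin B, plus a little assisted uptake or background, so we shouldn't treat it as an exact measure of internalin A-independent entry.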